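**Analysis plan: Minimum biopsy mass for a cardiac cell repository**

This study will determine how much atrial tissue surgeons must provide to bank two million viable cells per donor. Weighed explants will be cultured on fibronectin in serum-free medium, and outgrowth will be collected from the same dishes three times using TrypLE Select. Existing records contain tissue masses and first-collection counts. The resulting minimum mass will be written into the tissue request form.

We will not estimate total yield by tripling the first count. Harvesting can leave serum-free dishes poorly adhesive, probably through fibronectin loss, so productive tissue may give very little afterward. Extrapolation could therefore set the biopsy requirement too low.

The default procedure will restore fibronectin after each collection. Once the enzyme is rinsed out, dishes and explants will receive 10 µg/mL fibronectin in saline for 30 minutes at 37°C, at about 5 mL per 100 mm dish, before returning to complete medium.

Because evidence is sparse and no general recovery figure exists, a pilot will allocate several donors' tissue by mass to this procedure, plain refeeding, or medium supplemented with 10 µg/mL fibronectin. Within donors, we will compare viable cells per milligram and second-to-first harvest ratios. Low counts accompanied by clumps and bare plastic will be flagged as suspected adhesion failures.

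Required milligrams will equal two million divided by the measured cumulative yield per milligram under the adopted procedure, with allowance for donor variation. Any projection without recoating will credit only the first harvest.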